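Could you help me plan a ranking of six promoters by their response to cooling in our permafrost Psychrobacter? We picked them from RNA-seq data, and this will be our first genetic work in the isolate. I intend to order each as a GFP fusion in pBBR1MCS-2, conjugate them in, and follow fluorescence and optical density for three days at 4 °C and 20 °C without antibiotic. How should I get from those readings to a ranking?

Hold the order until you know that your isolate maintains the backbone. Although called broad-host-range, pBBR1MCS-2 can fail to replicate in Psychrobacter, which would leave you with six constructs and no reporter strains. That warning rests on limited evidence, and the vector has worked in other hands, so test it yourself.

1. Obtain a mobilizable shuttle carrying a native Psychrobacter replicon, an E. coli origin and a usable marker. One option is pPS-BR. A ColE1 vector is not a reliable fallback.
2. Failing that, insert a native plasmid's replication gene, with its promoter and origin, into a mobilizable backbone at a site that disrupts nothing. Pick a replicon unlike your isolate's own plasmids. A large-plasmid replicon might help with long inserts, but your fusions are short.
3. Before building any fusion, conjugate the empty shuttle and empty pBBR1MCS-2 into the isolate in parallel, and calculate transconjugants per recipient. Success with the shuttle alone points to replication. If both fail, verify transfer into a permissive host, then investigate selection, restriction and alternative replicons.
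4. Restreak transconjugants, extract the plasmid and confirm that it is intact. After three unselected days at each temperature, measure the fraction of colonies that remain resistant. Greater loss in the warm cultures could masquerade as cold induction.
5. Have the six fusions and a promoterless control made in a backbone that passes. Assay at least three independent transconjugants of each.
6. Subtract medium blanks, divide fluorescence by optical density, and subtract the promoterless value at the same temperature. Compare cultures at matched density and rank promoters by the ratio of the 4 °C signal to the 20 °C signal, showing the spread among replicates.

Temperature also affects GFP maturation and dilution by growth, so treat those ratios as a relative ranking rather than as absolute changes in transcription.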